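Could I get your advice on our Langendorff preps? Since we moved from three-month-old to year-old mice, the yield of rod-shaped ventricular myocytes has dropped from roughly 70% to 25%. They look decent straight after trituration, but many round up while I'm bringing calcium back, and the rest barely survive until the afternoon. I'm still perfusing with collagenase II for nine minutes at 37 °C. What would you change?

My best bet is that the older, more fibrotic hearts are underdigested, so trituration damages membranes and calcium exposes the injury. Digest until the heart is pale and soft, often 12 to 15 minutes at 3 mL/min, and triturate gently with a wide-bore pipette. If it's already mushy at nine minutes, shorten digestion instead.

Stop the enzyme with 10% serum, then restore calcium at room temperature through 0.1, 0.2, 0.5 and 1 mM, five minutes each. Include 10 mM BDM, washing it out before recording.

Older aortas are fattier, so heparinize and aim to cannulate within three minutes. Patchy blanching suggests air or a cannula inserted too deep.

Run one young mouse with the same solutions. If that fails too, check your collagenase lot, water and temperature at the cannula.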